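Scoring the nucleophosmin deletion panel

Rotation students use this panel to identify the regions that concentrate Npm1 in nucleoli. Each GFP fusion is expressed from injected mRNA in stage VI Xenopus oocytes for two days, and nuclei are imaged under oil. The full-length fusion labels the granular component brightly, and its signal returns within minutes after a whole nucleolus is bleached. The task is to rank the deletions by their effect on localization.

These images arise as newly translated protein joins existing nucleoli. That can hide residents whose binding sites stay occupied, but Npm1 accumulates and recovers quickly after bleaching, so it exchanges readily. Proceed in oocytes.

1. Subtract background and divide nucleolar by nucleoplasmic intensity, because raw brightness also reflects expression.
2. Rank deletions against full-length Npm1 from the same batch, to limit variation between frogs.
3. Read a reduced ratio for an intact, nuclear fusion as impaired targeting, since the parent construct joins freely. As usual, endogenous Npm1 may mask some defects.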